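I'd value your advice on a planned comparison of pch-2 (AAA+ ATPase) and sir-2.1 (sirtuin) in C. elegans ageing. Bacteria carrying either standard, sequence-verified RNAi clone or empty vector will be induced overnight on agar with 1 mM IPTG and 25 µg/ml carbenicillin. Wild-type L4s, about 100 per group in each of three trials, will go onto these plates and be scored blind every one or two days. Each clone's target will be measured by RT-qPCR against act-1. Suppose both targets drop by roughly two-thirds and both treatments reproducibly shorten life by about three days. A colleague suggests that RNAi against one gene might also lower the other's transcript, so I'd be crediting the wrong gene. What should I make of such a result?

Take it as good evidence that each gene is needed for normal lifespan under your conditions, with partial knockdown of either costing about three days.

Direct cross-silencing would require stretches of near-identical sequence, roughly 20 nucleotides or longer, between one clone and the other transcript. These genes belong to unrelated families, and your clones are sequence-verified, so that is very unlikely. If losing one gene lowered the other's expression through regulation, that would be a downstream consequence of the intended knockdown, and your attribution would still be correct. With confirmed knockdown, blind scoring and three concordant trials, you can credit each effect to its own target.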